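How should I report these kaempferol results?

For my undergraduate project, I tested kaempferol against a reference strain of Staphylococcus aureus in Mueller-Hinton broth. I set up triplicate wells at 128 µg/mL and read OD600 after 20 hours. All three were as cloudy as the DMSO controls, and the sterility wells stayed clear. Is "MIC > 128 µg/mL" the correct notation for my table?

Best answer: Write "no inhibition at 128 µg/mL after 20 hours; MIC not determined." Some flavonols, including kaempferol, can inhibit S. aureus within a narrow window, with growth returning at just two to four times the MIC. You may have tested above it.

Run twofold dilutions across 8–512 µg/mL and read every well. Report the lowest concentration that reproducibly prevents growth, plus any higher ones that allow it. Keep the high wells, since other flavonols need more or kill without regrowth. Labs disagree even about kaempferol, so repeat the series to check your strain.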